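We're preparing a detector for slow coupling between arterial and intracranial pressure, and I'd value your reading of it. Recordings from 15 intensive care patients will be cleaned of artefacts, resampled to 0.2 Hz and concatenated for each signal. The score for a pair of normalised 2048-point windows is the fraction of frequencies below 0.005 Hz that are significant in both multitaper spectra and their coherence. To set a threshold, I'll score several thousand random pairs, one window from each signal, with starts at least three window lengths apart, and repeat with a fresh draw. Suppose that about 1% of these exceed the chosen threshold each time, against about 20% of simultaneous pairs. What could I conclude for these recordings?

Let's imagine the 20% proved misleading and work backwards. Could shifted windows still be related? Each lasts about 2.8 hours, so their starts are at least 8.5 hours apart, and many pairs come from different patients. Slow pressure waves are unlikely to stay coherent that long. Any surviving coupling would also raise our threshold, making the detector conservative.

Could the controls instead be too easy? Simultaneous windows share a patient and state, so their spectral peaks may coincide more often, which a fresh random draw wouldn't reveal. But we also require significant coherence, and matching peaks alone don't generally supply that. This might shift the baseline somewhat, but twentyfold is implausible. Shared steps at joins could supply coherence, yet there are only 14 joins between patients, and cleaning would have to leave widespread matching jumps to explain the excess.

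So we can conclude that these recordings contain real, time-aligned slow coupling between arterial and intracranial pressure, detected in about a fifth of windows against a chance rate near 1%. Roughly 95% of the detections should be beyond chance. That is a pooled result, so it needn't hold equally for every patient, and the score alone doesn't tell us the sign or cause of the coupling.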